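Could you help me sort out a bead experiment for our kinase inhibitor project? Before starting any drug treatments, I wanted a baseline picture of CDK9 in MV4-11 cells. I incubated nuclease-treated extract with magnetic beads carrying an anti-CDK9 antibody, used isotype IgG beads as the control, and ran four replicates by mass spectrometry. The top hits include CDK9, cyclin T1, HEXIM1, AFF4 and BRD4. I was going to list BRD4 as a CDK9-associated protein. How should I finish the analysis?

Go ahead and list BRD4 as CDK9-associated, provided it passes your normal enrichment criteria.

That assignment needs more thought when the bait is an immobilized kinase inhibitor. Such compounds can sit in bromodomain acetyl-lysine pockets, and chemically diverse ones bring down BRD2, BRD3 and BRD4 together. Those proteins then count as putative direct binders until competition is done, whether or not CDK9 is recovered. Your bait is an antibody, so there is no immobilized inhibitor for a bromodomain to bind. BRD4's known interaction with CDK9-cyclin T is the natural explanation, and a standard immunoprecipitation analysis will do.

First, remove decoy matches, common contaminants and antibody chains. Keep proteins quantified in at least three of the four replicates of either group, and log-transform their intensities.

Second, check that the replicates agree and that CDK9 is strongly enriched in each. Cyclin T1 is a useful sign that the complexes survived washing.

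Third, compare the CDK9 and IgG samples with a moderated t-test, correct for multiple testing, and apply a fold-change threshold chosen in advance. Flag proteins never detected with IgG, since their ratios depend on how you handle missing values.

Fourth, annotate the passing proteins using established interactions. Cyclin T1 is the kinase's regulatory partner, HEXIM1 belongs to the inhibitory 7SK complex, and AFF4 belongs to the super elongation complex. BRD4 recruits CDK9-cyclin T through its C-terminal motif. These hits can come from different CDK9 complexes, so avoid drawing them as a single assembly.

Fifth, if BRD4 matters to your conclusions, confirm the association with a second CDK9 antibody or a reciprocal immunoprecipitation. This is the usual guard against antibody cross-reactivity.

You can then report that BRD4 co-immunoprecipitates with CDK9 and use this dataset as your untreated baseline. You do not need a BET inhibitor titration to support that statement.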